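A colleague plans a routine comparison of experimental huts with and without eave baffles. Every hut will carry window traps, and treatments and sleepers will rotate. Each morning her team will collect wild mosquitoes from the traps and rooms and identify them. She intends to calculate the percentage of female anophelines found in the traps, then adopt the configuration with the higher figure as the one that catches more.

A trap's percentage rises whenever the room count falls and the trap count holds. Baffles can add about 20 percentage points with fewer anophelines in the room and no detectable extra catch. Results differ between labs, so she should check her own huts. For each species, she should tabulate trap, room and total counts per hut-night, then estimate baffled-to-open ratios with confidence intervals, adjusting for hut, sleeper and date. She should adopt baffles for extra capture only if the trap ratio's interval lies above one.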